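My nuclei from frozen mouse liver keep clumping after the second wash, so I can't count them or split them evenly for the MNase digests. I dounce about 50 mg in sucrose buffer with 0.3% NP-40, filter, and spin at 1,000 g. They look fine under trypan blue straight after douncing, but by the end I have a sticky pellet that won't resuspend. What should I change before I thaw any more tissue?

My best bet is that some nuclei are rupturing during the washes and the released DNA is gluing the rest together. Freezing leaves them fragile, so handle them less. Lower the NP-40 to 0.1%, limit lysis to five minutes on ice, and wash just once, without detergent, at 500 g for five minutes in a cold swinging bucket rotor.

The next suspect is the wash buffer. Try 250 mM sucrose, 10 mM Tris pH 7.5, 25 mM KCl, 3 mM MgCl2, 0.5 mM spermidine and 1% BSA, plus protease inhibitors. Magnesium and spermidine keep chromatin compact, while BSA reduces sticking. Leave calcium out until digestion, since it activates liver's own nucleases, and don't use DNase to clear clumps.

Test this on one piece, splitting the homogenate between your old and new methods and checking with DAPI after each spin. Stringy DNA indicates rupture, whereas intact nuclei caught in debris point to carryover. For the latter, or if clumping persists, mix the suspension to 25% iodixanol and spin through a 29% cushion at about 10,000 g for 20 minutes.

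Always loosen the pellet by flicking before adding buffer, then use a wide bore tip. If counting remains awkward, lyse a small aliquot in 0.1 M NaOH and match your digests by A260.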